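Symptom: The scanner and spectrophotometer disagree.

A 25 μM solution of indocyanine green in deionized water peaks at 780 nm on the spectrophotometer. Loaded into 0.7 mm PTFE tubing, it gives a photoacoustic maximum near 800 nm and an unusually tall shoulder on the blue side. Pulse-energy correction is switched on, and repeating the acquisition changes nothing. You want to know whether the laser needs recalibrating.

The likely cause is dye adsorbing to the PTFE, where it is thought to aggregate, although that mechanism is inferred. Leave the wavelength axis alone while you check.

1. Rescan with matching tubes of water, copper sulfate and nickel sulfate.
2. View them end-on. A hollow dye circle among solid sulfate discs indicates adsorption. Rings in every absorber suggest bandwidth or reconstruction trouble.
3. Average each tube, wall included, and subtract water.
4. Multiply by copper's cuvette absorbance divided by its photoacoustic signal at each wavelength.

If nickel agrees with the spectrophotometer but the dye still differs, test another tubing material.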